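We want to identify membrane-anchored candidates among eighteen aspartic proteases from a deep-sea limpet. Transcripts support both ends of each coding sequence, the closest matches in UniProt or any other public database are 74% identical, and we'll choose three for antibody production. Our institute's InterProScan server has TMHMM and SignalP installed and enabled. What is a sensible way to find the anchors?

When one service bundles several predictors, it matters whether your answer is computed or fetched from a store that might lack some of them. Around 2013, online InterProScan could omit helices for sequences identical to UniProt entries, so that anchored proteins looked soluble. Stored matches probably excluded licensed tools, and one changed residue was enough to restore the predictions.

That failure needs an exact match. Your proteins differ from their nearest database relatives at about a quarter of their positions, so there is nothing to fetch and each will be calculated afresh.

Submit all eighteen to your server as they are. Shortlist those with a C-terminal helix beyond the peptidase domain, and read an N-terminal helix that coincides with a SignalP hit as a likely signal peptide.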